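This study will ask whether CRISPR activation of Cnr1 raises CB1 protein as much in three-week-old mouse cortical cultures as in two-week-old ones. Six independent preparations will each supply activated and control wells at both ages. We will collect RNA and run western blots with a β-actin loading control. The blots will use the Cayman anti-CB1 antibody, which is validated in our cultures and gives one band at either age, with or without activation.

We will use ordinary single-band densitometry. Extra care is needed when an antibody gives several bands that respond unequally. With the Immunogenes antibody, Cnr1 activation raises a faint 45 kDa band about two- to fivefold without clearly changing the dominant 33 kDa band, although results differ between labs and its users should check their own lysates. Our validated antibody gives one band, and it detects the increase in activated cultures. There is therefore no second signal to hide or dilute the response.

The analysis will proceed as follows.

1. We will measure Cnr1 mRNA in each preparation to establish that activation occurred at both ages.
2. We will blot twofold dilutions of pooled control and pooled activated lysates. We will choose a load and exposure that keep CB1 and β-actin within their linear ranges, since saturation would understate a rise.
3. We will run all four conditions from a preparation on the same membrane, so that transfer differences between blots are not mistaken for an effect of age.
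4. We will place a box of constant size around the CB1 band, subtract local background, and divide by β-actin in the same lane.
5. We will divide each normalized value by the mean of the controls of the same age on that membrane. Technical replicates will be averaged, leaving one fold change per age for each preparation.
6. We will take the logarithm of each fold change and calculate the difference between ages within each preparation. The preparation will be the unit of replication.

We will report one CB1 fold change for each age, together with the band's apparent mass. The comparison between ages will rest on the mean paired difference, converted back to a ratio of fold changes and given with its 95% confidence interval.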